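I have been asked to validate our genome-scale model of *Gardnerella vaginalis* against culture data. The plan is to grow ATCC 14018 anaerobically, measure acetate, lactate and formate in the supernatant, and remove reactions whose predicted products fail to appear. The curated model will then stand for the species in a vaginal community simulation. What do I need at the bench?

If I pruned the model against that culture alone, I would delete formate production from a species that can do it. ATCC 14018 is the type strain, but it releases no detectable formate in anaerobic broth, while UPII 315-A does. The error would spread into the simulation, because formate in UPII 315-A spent medium can be consumed by another vaginal anaerobe.

So I need both strains. I will grow three cultures of each in our validation medium, anaerobically at 37°C for 48 h, then read OD600 and measure the acids, subtracting uninoculated medium. I can interpret an absence of formate only if both strains grow well and UPII 315-A secretes it. Otherwise I need to sort out the culture conditions or assay before touching any reactions.

Nobody has established whether the type strain is also unusual for acetate or lactate, so I will keep those measurements separate by strain.

I will order UPII 315-A, validate the formate branch against it, and label the fitted secretion rate as belonging to that strain.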